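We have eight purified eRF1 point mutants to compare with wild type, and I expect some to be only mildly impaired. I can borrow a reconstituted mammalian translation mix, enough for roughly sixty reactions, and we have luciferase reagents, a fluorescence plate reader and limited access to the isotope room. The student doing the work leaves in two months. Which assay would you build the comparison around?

I'd build it around real-time NanoLuc release from purified pre-termination complexes, the approach known as Termi-Luc. NanoLuc stays largely dark while its C terminus is in the exit tunnel and lights up on release, giving you a termination rate. Mild mutants often look normal in ordinary translation, where termination isn't limiting, and one batch of complexes supplies many wells from little mix.

First confirm that the mix can come without release factors and that your reader measures luminescence. You'll also need a NanoLuc template and furimazine, as firefly and Renilla reagents aren't substitutes.

- Use about ten reactions to show that wild-type eRF1 gives a clear rise over buffer alone. Over long incubations without release factors, ribosomes may read through the stop codon, costing you complexes and raising background. Not every mix does this, so compare a few translation times and take the shortest that gives a good rise.
- Pool about thirty, translate without release factors, isolate the complexes through sucrose, and freeze single-use aliquots. Keep the rest in reserve.
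- Titrate wild type from roughly 1 nM to 1 µM at 30 °C, with excess eRF3 and 0.2 mM GTP with magnesium. Read every 10 to 20 seconds.
- Compare all mutants at three concentrations around and below the half-maximal rate, plus one saturating concentration, on three separate days. Defects that disappear at saturation suggest weaker binding, while those that persist suggest a slower later step.
- Include wild type and no eRF1 on every plate, plus an inactive GGQ mutant if available. Fit rate constants rather than comparing endpoints.

Check all nine protein concentrations on one gel, because a loading error looks just like a mild defect. If the mutations lie in the N domain, test all three stop codons.

If the mix already contains eRF1, you can make the complexes in reticulocyte lysate using inactive eRF1 and strip it off with high salt. If there's no usable window by week three, switch to release of a short peptide labelled with sulfur-35 methionine. It's well established, but the manual time points eat isotope room access, so I'd otherwise save it for confirming the two most interesting mutants.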